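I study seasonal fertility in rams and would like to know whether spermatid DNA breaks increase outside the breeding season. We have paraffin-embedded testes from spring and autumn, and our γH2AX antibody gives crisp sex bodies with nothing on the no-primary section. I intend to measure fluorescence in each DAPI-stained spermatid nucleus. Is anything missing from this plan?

Include peanut agglutinin to show the acrosomes, then check stage by stage, in separate confocal planes, whether γH2AX mirrors them. In mice the antibody possibly cross-reacts there, which would exaggerate nuclear signal. This is uncertain, with labs divided over round spermatids, and may not apply to sheep. Your existing controls cannot detect a primary antibody binding something extra. Cut the acrosome and a blur-sized border out of the measured region only at stages with overlap. Because elongation itself generates true γH2AX, compare spring and autumn cells at equivalent steps.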